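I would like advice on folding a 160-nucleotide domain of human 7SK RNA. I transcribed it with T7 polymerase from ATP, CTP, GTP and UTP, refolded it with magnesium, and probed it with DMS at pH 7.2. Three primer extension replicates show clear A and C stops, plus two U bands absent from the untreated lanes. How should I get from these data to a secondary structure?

The standard route is to fold using A and C alone, and its weakness is that discarded U bands can carry information. In RNA made by cells, repeatable DMS stops at U may mark pseudouridine. Findings on that differ among laboratories, so with cellular material you would check such sites by CMCT mapping before offering a structural explanation.

Your RNA, however, came from T7 polymerase and the four ordinary nucleotides. It contains no pseudouridine, so CMCT mapping for that modification would add nothing, and the standard route is right.

Subtract the untreated signal, exclude positions with strong natural stops, normalize each replicate, and average them. Give the folding program the A and C reactivities, with G and U entered as missing. Then confirm that strongly reactive bases fall mostly in loops, bulges or helix ends, remembering that a silent base is not necessarily paired.

Leave the two U bands visible in the plotted profile. They may reflect an unusual local environment around ordinary uridines, although they cannot establish any particular fold.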